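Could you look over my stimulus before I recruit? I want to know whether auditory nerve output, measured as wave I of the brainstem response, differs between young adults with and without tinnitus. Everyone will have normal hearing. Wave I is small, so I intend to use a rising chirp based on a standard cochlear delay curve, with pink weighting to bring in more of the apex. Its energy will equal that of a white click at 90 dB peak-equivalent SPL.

Drop the pink weighting. In normal-hearing young adults at this level, it gives little or no wave I gain over a matched click and takes up to a third off the basal response. The leading explanation is that strong low frequencies reach into the base and drive it out of step with the highs. A white chirp offers the same percentage gain at the apex, spares the base and modestly enlarges the wave I trough. Record an equal-energy white click too, to confirm the gain in both groups, and base your tinnitus comparison on the white chirp.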